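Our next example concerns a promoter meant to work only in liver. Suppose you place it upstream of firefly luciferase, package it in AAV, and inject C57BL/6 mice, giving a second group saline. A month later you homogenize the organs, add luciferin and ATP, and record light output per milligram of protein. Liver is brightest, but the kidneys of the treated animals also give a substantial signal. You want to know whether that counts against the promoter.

Yes, it counts. You would have reason to distrust a high kidney value if the reporter were placental alkaline phosphatase, because mouse kidney has phosphatase activity of its own that can survive heating and L-homoarginine. But look at what we measured. This is firefly luciferase, and a renal phosphatase cannot make light from luciferin. So handle kidney like every other organ. Subtract the saline baseline, keep the result in your comparison, and report the excess as off-target expression for this capsid, route and dose.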